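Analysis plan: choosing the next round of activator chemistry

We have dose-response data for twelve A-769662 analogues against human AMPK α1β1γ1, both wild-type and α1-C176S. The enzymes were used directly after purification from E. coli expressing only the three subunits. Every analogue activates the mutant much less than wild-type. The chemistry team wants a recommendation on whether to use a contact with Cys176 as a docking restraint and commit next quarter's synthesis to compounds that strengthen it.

These curves arise from both the enzyme's sequence and the modifications it acquired during expression. In bacteria, wild-type AMPK has no Thr172 phosphate but autophosphorylates β1-Ser108, often on around half or more of the complexes. C176S is expected to lose that autophosphorylation while remaining functional. Since pSer108 stabilises the pocket these compounds occupy, the whole series could weaken without any member touching Cys176. The existing curves therefore cannot justify the restraint.

First, check the construct numbering. The substituted residue should sit two positions after conventional Thr172.

Second, blot retained aliquots of the assayed batches at equal loading for pSer108, pThr172, total α1 and total β1. Use CaMKK2-treated wild-type as the positive control. We expect equal subunit levels, no pThr172 in either batch, and pSer108 confined to wild-type. The evidence behind that expectation is narrow, so our own measurement governs.

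Third, test the untreated mutant with A-769662 plus AMP, alongside each alone and vehicle. Synergy would show that catalysis and allosteric control survive.

Fourth, and most importantly, regenerate the curves with matched enzymes. Incubate each with CaMKK2 and MgATP, following pThr172 and pSer108 until neither rises further. Verify occupancy by mass spectrometry if possible, because the mutation could affect recognition by the pThr172 antibody. Check that the mutant now responds separately to AMP and A-769662, then repeat all twelve titrations.

Fifth, if Ser108 needs to be isolated as the cause, treat fresh C176S with ULK1 and MgATP, starting with 30 minutes. Confirm pSer108 without pThr172, and compare activation by 20 μM A-769662 against a sample without ULK1. Include an S108A control, because ULK1 has other sites on AMPK.

If matching closes the gap, we will advise against the restraint. Any remaining gap will need structural evidence before it is treated as a contact.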